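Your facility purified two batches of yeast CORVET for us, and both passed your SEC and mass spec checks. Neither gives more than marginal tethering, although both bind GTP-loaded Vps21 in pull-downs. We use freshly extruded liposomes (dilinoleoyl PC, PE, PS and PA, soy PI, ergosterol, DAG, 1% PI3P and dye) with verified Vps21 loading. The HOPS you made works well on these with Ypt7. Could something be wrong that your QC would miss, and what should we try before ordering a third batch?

I'd raise PI3P to 10 mol% before ordering a third batch. Two preparations that bind Vps21-GTP yet fail alike point to the assay conditions. Your 1% suits HOPS, but yeast CORVET needs much more to tether efficiently, so the HOPS result doesn't clear these liposomes.

Take the extra PI3P out of the PC and keep the rest of your dilinoleoyl mix. CORVET seems to need loose lipid packing and other components too, so palmitoyl-oleoyl or plain PC/PE versions can fail even with high PI3P. The exact requirement is uncertain and may shift with vesicle size and Rab density, so compare 1, 5 and 10% if you can.

Titrate CORVET from about 25 to 200 nM at no more than 150 mM final salt, including what the storage buffer contributes, with GDP and no-Rab controls. Confirm accessible PI3P with a FYVE probe, since it dissolves poorly and HOPS with Ypt7 can work without it. Also recheck Vps21 density on each new mix.

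Our QC could still miss something. SEC and peptide identification don't establish that both Rab-binding subunits, Vps3 and Vps8, are full length and active, and one working end could pass a pull-down without bridging membranes. Check both on a Coomassie gel, and use mass photometry on a thawed aliquot to look for dissociation.

If tethering stays weak, flotation from the same reactions will help you decide. Poor CORVET recruitment points to lipids or Rab presentation, while good recruitment without tethering even at 10% PI3P implicates the complex. In that case, send us an aliquot to recheck, and we can plan a fresh preparation to test unfrozen.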